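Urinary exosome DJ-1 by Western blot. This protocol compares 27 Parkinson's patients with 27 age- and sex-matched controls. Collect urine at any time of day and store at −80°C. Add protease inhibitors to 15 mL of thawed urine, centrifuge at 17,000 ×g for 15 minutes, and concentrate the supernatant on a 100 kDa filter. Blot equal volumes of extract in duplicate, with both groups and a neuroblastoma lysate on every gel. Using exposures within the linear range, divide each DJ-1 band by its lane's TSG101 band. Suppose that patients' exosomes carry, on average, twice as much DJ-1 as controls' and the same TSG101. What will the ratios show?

Collecting at any time of day means that some samples, especially first-morning ones, will be much more concentrated than others. But concentration raises DJ-1 and TSG101 together, so it cancels within each lane. To create or erase a twofold difference, the hour would have to change DJ-1 per exosome substantially and also differ systematically between groups. Nothing here suggests that, so I would expect some scatter at most.

Recovery will vary too, because uromodulin in thawed urine traps vesicles and carries some into the 17,000 ×g pellet. A lost vesicle takes both proteins with it, however, so this weakens the bands without much changing their ratio.

The risk that would not cancel is DJ-1 from outside exosomes, since freezing unspun urine can rupture shed cells and ultrafiltration gives a fairly crude preparation. A background in both groups equal to the controls' exosomal signal would shrink twofold to 1.5-fold. However, the spin removes cells and large debris, and free DJ-1 is a dimer of only about 40 to 45 kDa, so much of it should pass through the 100 kDa filter while vesicles are concentrated many times over. Some carryover is plausible, particularly in cell-rich or bloody samples, but there is no particular reason to expect it to dominate.

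The patients' DJ-1/TSG101 ratios should therefore average roughly twice the controls', with any residual soluble DJ-1 pulling the difference somewhat below that. Individual donors will probably overlap, and the absolute ratios will depend on the antibodies and exposures, so the twofold figure will appear in the comparison between groups run on the same gels.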